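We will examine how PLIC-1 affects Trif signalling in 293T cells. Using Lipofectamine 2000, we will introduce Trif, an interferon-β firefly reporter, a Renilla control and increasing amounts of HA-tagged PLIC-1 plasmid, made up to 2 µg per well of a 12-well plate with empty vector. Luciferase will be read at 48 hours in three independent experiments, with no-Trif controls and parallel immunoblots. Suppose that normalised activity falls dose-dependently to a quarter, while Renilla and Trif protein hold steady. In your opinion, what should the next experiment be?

With total DNA balanced and both Renilla and Trif steady, a fourfold fall is hard to attribute to poor transfection, cell death or loss of Trif. It supports inhibition of Trif-driven signalling by overexpressed PLIC-1.

The HA tag could in principle alter the protein, but it is only nine residues long and would have to create an inhibitory activity that PLIC-1 otherwise lacks. That is unlikely, and it doesn't merit a separate experiment first. The larger uncertainty is dose. PLIC-1 binds ubiquitinated proteins, so a large excess could sequester signalling components that it leaves alone at native levels.

I would next deplete endogenous PLIC-1 and stimulate Trif through its receptor. Use two independent siRNAs and a non-targeting control in TLR3-expressing 293 cells, since ordinary 293T cells respond poorly through TLR3. Add a submaximal dose of poly(I:C) to the medium without transfection reagent, which would favour MDA5 and RIG-I signalling. Measure the reporter, endogenous interferon-β mRNA and IRF3 phosphorylation. Include rescue with siRNA-resistant, untagged PLIC-1 at near-native levels, and MAVS stimulation as a specificity comparison.

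If PLIC-1 normally restrains this pathway, depletion should increase the TLR3 response and rescue should reverse it. Mapping the affected step with TBK1 and active IRF3 can follow.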